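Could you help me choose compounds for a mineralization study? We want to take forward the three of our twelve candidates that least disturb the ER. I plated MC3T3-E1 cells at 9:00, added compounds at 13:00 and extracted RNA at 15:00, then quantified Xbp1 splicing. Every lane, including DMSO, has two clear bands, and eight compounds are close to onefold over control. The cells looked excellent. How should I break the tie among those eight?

Repeat the assay on rested cells before choosing. You harvested six hours after plating, when splicing caused by passaging alone peaks in MC3T3-E1 cells. That probably explains your DMSO bands, and it could make mild ER stressors look harmless. Subtracting DMSO won't reliably recover the ranking, since the responses need not add near saturation.

1. Seed at least 24 hours before dosing, by which time splicing returns to baseline. Allow for roughly one doubling a day so the wells stay subconfluent. Keep your trypsin, because the response tracks spreading and also follows EDTA detachment.
2. Test all twelve compounds for two hours on identical plates seeded together, and harvest them with the DMSO wells. Include 2 mM DTT for six hours as a positive control.
3. Divide each spliced band's intensity by the sum of both bands.
4. Confirm that DMSO wells match a subconfluent culture untouched for about 48 hours, and extend recovery if they read higher.
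5. Choose the three compounds with the smallest increases across independent repeats, reporting the control fraction too. This ranks them on IRE1 activity only.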